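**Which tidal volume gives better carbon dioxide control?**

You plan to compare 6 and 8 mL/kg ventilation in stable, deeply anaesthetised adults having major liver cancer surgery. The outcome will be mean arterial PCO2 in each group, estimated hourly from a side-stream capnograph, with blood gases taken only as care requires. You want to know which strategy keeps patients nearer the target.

Dead space dilutes end-tidal gas, so ordinary readings under anaesthesia average 5–6 mm Hg below arterial PCO2. The gap varies and widens as PCO2 rises, which can distort your comparison even after a fixed correction.

**Fix:** In passive patients who tolerate apnoea, select 10 breaths per minute and a 1:2 inspiratory-to-expiratory ratio. Hold inspiration for 10 seconds, read the end of the first 4-second exhalation, and resume the assigned settings. This eliminates the average deficit, leaving readings about 1–2 mm Hg high. The standard deviation remains near 3.

**Check:** Dead space may persist behind the closed gap, and agreement could differ if the strategies alter it. At clinically required gases in each group, compare pre-hold arterial values with ordinary, long-expiration-only and post-hold readings. Omit the hold if long expiration suffices, and use blood if neither agrees.

**Action:** If only the full manoeuvre agrees in both groups, compare their post-hold means. Take arterial samples during instability or hypocapnia, or when an 8 mm Hg error would alter care.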